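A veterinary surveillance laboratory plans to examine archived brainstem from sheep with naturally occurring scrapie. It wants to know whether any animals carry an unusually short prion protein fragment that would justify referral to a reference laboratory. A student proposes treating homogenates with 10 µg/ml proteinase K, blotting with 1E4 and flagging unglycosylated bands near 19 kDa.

Apparent prion fragment size can depend on the protease dose, and a milder digest can give the smaller band.

**1. Why is the proposed flag unreliable?**

In human autopsy brain probed with 1E4, type 1 PrP^Sc and mostly protease-sensitive PrP^Sc can both show about 19 kDa after 5–10 µg/ml proteinase K. Type 1 shows its usual dominant 21 kDa band above 25 µg/ml. That knowledge comes from human CJD and may not extend to sheep, but the student's conditions are the same, so the blot should not classify any animal.

**2. How should the measurement be made?**

Exceed 25 µg/ml, for instance with 50 µg/ml for one hour at 37 °C. Run ovine references of known fragment size and uninfected sheep brain at matched load and exposure. Probe in parallel with an antibody validated for sheep. Read the dominant unglycosylated band only if those controls are correct.

**3. Which animals should be referred?**

A vanished signal does not exclude prion disease, because digestion removes sensitive forms. Refer blank samples as untyped, and flag a short fragment only when it still dominates after the stronger digest.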